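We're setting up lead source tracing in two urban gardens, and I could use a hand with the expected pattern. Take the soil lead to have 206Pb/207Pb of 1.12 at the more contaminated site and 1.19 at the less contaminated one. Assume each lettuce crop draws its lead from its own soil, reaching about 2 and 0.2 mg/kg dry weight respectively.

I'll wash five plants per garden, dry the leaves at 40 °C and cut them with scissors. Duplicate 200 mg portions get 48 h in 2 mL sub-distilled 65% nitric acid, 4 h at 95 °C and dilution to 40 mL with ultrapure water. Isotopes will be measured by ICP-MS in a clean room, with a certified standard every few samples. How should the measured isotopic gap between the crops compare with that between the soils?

We can begin with how much lead reaches each tube. A 200 mg portion holds 400 ng from the more contaminated garden and 40 ng from the cleaner one. In 40 mL, that gives 10 and 1 µg/L, both ample for ICP-MS ratios. Uptake and digestion barely fractionate lead isotopes, so each digest starts with its soil's signature.

Now we add lead from reagents, vessels and scissors, which would affect the cleaner crop most. With sub-distilled acid, ultrapure water and clean handling, a rough allowance is 0.1 to 1 ng per digest. Suppose we take the full nanogram and give it an unfavourable ratio of 1.12. It makes up about 2.4% of the lead, pulling 1.19 down to about 1.188. To halve the gap, we would need around 40 ng of that contaminant, as much as the sample itself contains. That is implausible for this preparation.

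Could the instrument distort the gap? Mass bias shifts both ratios in nearly the same proportion, and the certified standard lets us correct both bias and drift. Ratio precision of roughly 0.2 to 0.5% means an uncertainty of about 0.002 to 0.006, more than ten times smaller than the separation.

We should therefore measure about 1.12 in lettuce from the more contaminated garden and about 1.19 in the other. The crop gap should essentially match the soil gap of 0.07, with any blank-related narrowing around 0.002 or less and slightly more scatter in the low-lead crop.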